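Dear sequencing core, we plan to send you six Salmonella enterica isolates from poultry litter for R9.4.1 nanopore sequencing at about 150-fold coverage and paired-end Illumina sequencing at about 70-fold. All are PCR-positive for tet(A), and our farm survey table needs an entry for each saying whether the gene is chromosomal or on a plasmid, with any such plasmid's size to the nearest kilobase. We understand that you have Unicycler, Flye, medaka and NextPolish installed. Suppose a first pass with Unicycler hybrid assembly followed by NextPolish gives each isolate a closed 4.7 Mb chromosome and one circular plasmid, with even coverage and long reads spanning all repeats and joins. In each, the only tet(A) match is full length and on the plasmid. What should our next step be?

The table needs a location and a size for each isolate, so I am asking whether tet(A) could have been misplaced between the culture and the assembly. A plasmid can be lost during growth or extraction, but the gene detected by PCR is still present in all six. Small plasmids can drop out of nanopore libraries, yet Unicycler starts from the Illumina graph, where a small plasmid carrying tet(A) should still appear.

Next the reads become contigs. Because tet(A) often sits in a transposon, chromosomal and plasmid copies could be collapsed into one. That should leave extra depth over the gene and long reads running into conflicting flanks. Here coverage is even and every repeat is spanned. An integrated plasmid wrongly closed as a separate circle would likewise fail at the joins, and these are supported on both molecules. A closed 4.7 Mb chromosome is also what I expect for Salmonella.

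The circle then becomes a length. A collapsed repeat or duplicated end overlap could change it by kilobases, but the same spanning reads argue against both. Residual R9.4.1 homopolymer errors should amount to a handful of bases after polishing with 70-fold Illumina data. Medaka would therefore be working far below the precision required, and Flye would use the same long reads to revisit a structure they already support.

Finally, the match becomes a table entry. It is full length and unique, so I see no fragment or second location to confuse the call. Finding the same arrangement six times does not suggest a mix-up by itself, since poultry litter isolates can readily share a lineage or plasmid.

I would fill in the table now, recording tet(A) as plasmid-borne in each isolate and giving that isolate's polished plasmid length rounded to the nearest kilobase. I am very confident that these data support both entries, and no further assembly or sequencing is needed.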